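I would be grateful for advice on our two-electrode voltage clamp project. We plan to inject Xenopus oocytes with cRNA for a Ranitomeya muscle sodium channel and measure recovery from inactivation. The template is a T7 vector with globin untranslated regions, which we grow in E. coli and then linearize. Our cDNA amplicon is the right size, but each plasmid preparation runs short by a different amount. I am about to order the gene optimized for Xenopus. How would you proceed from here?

Change the design before you order. Although you will inject RNA, your template still has to survive in bacteria, and it appears to be rearranging there. Optimizing for Xenopus addresses translation in the oocyte and may leave the plasmid just as unstable. Aim for a coding sequence that shares as few bases as possible with the original and still specifies the same channel.

1. Read the native sequence straight from your amplicon. Do not use any of the plasmids as your reference.

2. Work through the gene, swapping each codon for the synonym that differs from it most. Where choices are equal, move away from any version that has already failed. Methionine and tryptophan codons have to stay.

3. Inspect the draft for new repeats, motifs resembling bacterial promoters, very high or low GC content and stretches of rare codons. Fix these with other synonyms, and keep your linearization site out of the insert.

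4. Divide the number of bases matching the native gene by the coding length. Choose the workable draft with the lowest value, as nobody has established a safe level. Translate it to make sure that no residue has changed.

5. Tell the supplier to synthesize it exactly as submitted, since their optimizer could undo your changes.

6. Grow a verified clone again and check that it remains whole. Digest and completely sequence every batch that you use as template, then check the cRNA length on a denaturing gel.

7. Compare currents with those of water-injected oocytes before running recovery protocols. Stability does not ensure strong expression, so modest currents need not mean another deletion.

While you wait, you can cheaply screen more colonies at 30 °C in a strain made for unstable inserts, but do not depend on that. The evidence for this recoding comes from poison frog NaV1.4 in a mammalian vector, so your regrowth check is the real test for this backbone. If you later study regulation of the native RNA, you will need the native sequence.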